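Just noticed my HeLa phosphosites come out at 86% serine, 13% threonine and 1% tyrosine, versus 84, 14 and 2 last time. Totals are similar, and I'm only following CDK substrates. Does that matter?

No, that doesn't matter for your purposes. Both distributions are typical of HeLa after IMAC or TiO2 enrichment, and similar totals suggest that the preparation is behaving consistently.

The drop in tyrosine looks like a halving, but it is a small category and rounding can exaggerate the change: 1.6% and 1.4% would be reported as 2% and 1%. Phosphotyrosine sites also tend to be low in abundance, so they come and go between runs. CDKs phosphorylate serine and threonine, usually followed by proline, and those residues account for 98 to 99% of your sites both times.

For your question, cell-cycle distribution is a much bigger source of variation. Keep confluence, time since feeding and any synchronisation consistent, and harvest gently, because mitotic cells are loosely attached, rich in CDK1 phosphorylation and easily lost during washing. A more useful routine check is whether the proportion of proline-directed sites and the intensities of familiar substrates, such as lamin A/C Ser22 and nucleophosmin Thr199, stay steady in your controls.

The one tyrosine you might care about is the inhibitory Tyr15 on CDK1 and CDK2. It is usually easy to detect, but the tryptic peptide is shared between them, so it won't tell you which kinase changed. There is no need to repeat anything, so carry on with the analysis.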